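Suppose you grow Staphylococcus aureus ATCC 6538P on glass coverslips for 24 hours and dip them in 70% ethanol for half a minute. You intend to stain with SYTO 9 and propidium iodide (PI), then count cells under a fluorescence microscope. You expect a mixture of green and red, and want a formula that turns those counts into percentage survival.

Most people would divide green cells by all cells. That treats green as one population, but after this treatment many green cells are hollow rings, which widefield optics can blur into solid dots.

The image therefore arises from three groups: I cells with green interiors and no PI, H hollow rings, and R cells with red interiors, whatever their rims show. Call the total T = I+H+R. The usual calculation returns (I+H)/T.

The next step is an assumption, though a likely one: rings are damaged cells. The intact fraction is then I/T. Dividing the first expression by the second gives an inflation factor of 1+H/I, so two rings for every filled green cell would triple the answer.

Because labs get differing results, test that assumption on your own coverslips. Resolve cell interiors, preferably by structured illumination, in untreated, dipped and ethanol-killed samples, and plate duplicates. Many rings in healthy samples mean you should titrate SYTO 9 first. Where rings climb as colonies fall, try 100 × I/T as the percentage intact, and quote survival from the plates.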